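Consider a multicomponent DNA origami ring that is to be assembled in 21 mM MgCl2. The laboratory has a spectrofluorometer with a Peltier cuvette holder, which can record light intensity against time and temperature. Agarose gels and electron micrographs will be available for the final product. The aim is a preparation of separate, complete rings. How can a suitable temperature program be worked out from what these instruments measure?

**Begin with the signal.** At a given shape, a small particle scatters light roughly in proportion to its mass squared. As staples collect on a scaffold and compact it, scattering increases. A step with a large rise therefore points to substantial assembly. Multicomponent origami does most of its folding over just a few such steps.

**Obtain the curve.** Load 250 µL containing 10 nM scaffold and 100 nM staples. Set excitation and emission to 350 nm, since scattered light keeps its wavelength. Denature at 67 °C and descend in 1 °C steps.

**Allow for lag.** Assembly takes time, so fast cooling can assign a rise to too low a temperature. Record for 30 minutes per step and calculate:

ΔI(T) = intensity at the step's end − intensity at its start.

The steps with large ΔI make up the folding window.

**Decide where time is useful.** Hours outside that window add little monomer. They also carry a cost that the curve alone would not predict: at 18–24 mM MgCl2, a 2.5-day ramp gives many more multimers and aggregates than a 1–4 hour window program. This is known qualitatively for a few designs from one design tool, and is something to check for in the ring.

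**Build the program.** Hold at 67 °C for 15 minutes, spend 30 minutes at each window temperature, and cool quickly to 4 °C. Extend steps to as much as an hour where intensity kept climbing. For n ordinary steps and m hour-long steps:

Programmed time = 15 + 30n + 60m minutes.

**Resolve the ambiguity.** Rings sticking together also gain mass, so brightness cannot certify monomers. Separate the product on agarose and inspect the leading band by electron microscopy. If rings are incomplete, broaden the window or extend the holds. Once they are complete and separate, use that program for production.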